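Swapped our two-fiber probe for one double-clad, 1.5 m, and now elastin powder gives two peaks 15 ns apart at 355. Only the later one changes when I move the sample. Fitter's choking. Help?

The early peak almost certainly comes from the fiber's input end, and the later one is your elastin. A round trip through 1.5 m of silica takes about 15 ns, and with one shared fiber, the detector now sees the launch face. That gap should let you gate out the first peak.

Record a trace with the tip pointing into a dark space, then check these in order:

1. If the early peak is as narrow as your instrument response, it's probably reflected 355 nm light. Add a long-pass filter with OD 6 blocking at 355 in the collimated detection path. An angle-polished input also helps.
2. If it has a tail or survives the filter, it's fluorescence. A germanium-doped core glows mainly at the launch end, probably because it absorbs the UV quickly, so launch into the inner cladding with as little light in the core as possible. Connector epoxy, coating or dirt can also contribute. Clean the face, then try an epoxy-free termination if needed.
3. If this blank is still decaying where the elastin peak starts, subtract it, taken at the same power, gain and acquisition time, or lengthen the fiber for about 10 ns more per meter. If neither works, switch to a high-OH pure silica core, or return to two fibers.

To get fitting today, start the window in the valley about 2 ns before the second rise and include five to seven lifetimes of decay. Remeasure the instrument response through the new fiber, since the delay and broadening have changed, and confirm that the lifetime holds steady as you move the sample. Also check that the first peak isn't saturating the detector or costing counts through dead time, which cropping won't fix.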